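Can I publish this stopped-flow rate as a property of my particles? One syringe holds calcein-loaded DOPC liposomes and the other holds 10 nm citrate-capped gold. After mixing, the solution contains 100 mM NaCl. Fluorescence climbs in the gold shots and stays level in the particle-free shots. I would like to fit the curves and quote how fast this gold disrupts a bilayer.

**Best answer:** The customary analysis subtracts the saline shot and assigns the remainder to gold, but that remainder includes anything gold and salt do together. A level blank cannot separate them. This matters because citrate gold releases dye rapidly in 100 mM NaCl, whereas in low salt it attaches to and curves these membranes while releasing almost nothing.

Before fitting, exchange your liposomes into buffered sucrose. Arrange four kinds of shot, ending in sucrose alone, sucrose with gold, NaCl alone and NaCl with gold. Match both final media to the measured internal osmolarity, and hold the buffer, pH, liposome batch and gold-to-lipid ratio constant. Keep NaCl out of the gold syringe, where it could aggregate the particles before mixing.

Convert each trace to percentage release with 100 × (F − Fblank)/(FTriton − Fblank), taking the particle-free and Triton-lysed signals from the same medium.

If only the saline trace rises, publish a rate of salt-dependent leakage and state the concentration. If both rise, added salt is not required, and you should give a rate for each medium.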